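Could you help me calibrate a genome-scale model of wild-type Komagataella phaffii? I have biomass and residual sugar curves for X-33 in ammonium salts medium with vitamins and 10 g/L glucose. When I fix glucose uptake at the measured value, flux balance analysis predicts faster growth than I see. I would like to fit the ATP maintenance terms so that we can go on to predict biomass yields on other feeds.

The usual first move is to raise maintenance ATP until prediction matches observation. Here that could build a strain defect into every later prediction. Your model assumes normal histidine synthesis, whereas X-33, despite its wild-type label, carries His4 C557G and grows slowly unless histidine is supplied.

1. For a wild-type model, collect calibration data from Y-11430 (CBS7435). X-33 also retains more than 70 other GS115 mutations, which no histidine dose reverses.

2. If you must keep X-33, repeat the curves with filter-sterilized L-histidine in both seed and main cultures. Expect about 5 g/L dry biomass. At 10–15 mg histidine per gram, 80 mg/L is a sensible start.

3. Compare replicates at 0, 80 and 160 mg/L, taking µ from the exponential slope of hourly ln(OD) values. Use a dose that doubling does not improve. Only this check will tell you how much histidine matters in your medium.

4. Remeasure glucose uptake, and allow histidine uptake in the model, capped at measured consumption or biomass demand.

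5. Then fit maintenance, labelling the parameters with the strain and supplement.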